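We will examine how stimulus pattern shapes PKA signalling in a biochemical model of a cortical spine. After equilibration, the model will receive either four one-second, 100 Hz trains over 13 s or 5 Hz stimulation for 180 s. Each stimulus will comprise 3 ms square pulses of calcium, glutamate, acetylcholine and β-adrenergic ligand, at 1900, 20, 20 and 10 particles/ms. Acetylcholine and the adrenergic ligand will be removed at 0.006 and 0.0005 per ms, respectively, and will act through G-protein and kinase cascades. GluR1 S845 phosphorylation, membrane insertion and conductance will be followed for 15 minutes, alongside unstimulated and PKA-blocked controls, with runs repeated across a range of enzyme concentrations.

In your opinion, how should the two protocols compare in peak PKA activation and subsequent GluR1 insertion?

The comparison sets intensity against duration. The four trains deliver 400 pulses in 13 s, whereas 5 Hz delivers 900 over 180 s. Each pulse supplies 5,700 calcium ions, 60 particles each of glutamate and acetylcholine, and 30 of adrenergic ligand.

The 3 ms release time for the neuromodulators is an assumption, so it is worth asking whether it could decide the outcome. Their removal rates give lifetimes of about 170 ms for acetylcholine and 2 s for the adrenergic ligand, and the downstream cascades integrate over seconds to minutes. Delivering the same dose in 1 ms or 10 ms would therefore produce almost the same receptor exposure. The pulse width is immaterial here.

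Pulse frequency matters much more. At 100 Hz, adrenergic ligand accumulates to roughly 2,400–2,700 particles by the end of each train, ignoring binding. At 5 Hz, it levels off near 300. Calcium also arrives twenty times faster during the trains, making it much better able to outrun buffers and pumps and load calmodulin. Strong Gs activation thus coincides with calcium–calmodulin stimulation of adenylyl cyclase, producing a cAMP surge that favours cooperative PKA activation. The 5 Hz protocol supplies more in total, but pumps and phosphodiesterases have time to oppose it throughout.

Greater PKA activity should increase S845 phosphorylation and hence insertion, which will lag and outlast the stimulus. Blocking PKA should remove most of that response. The size of the difference depends on receptor saturation and on phosphodiesterase and phosphatase levels, and the concentration sweep will show how widely it holds.

I expect the 100 Hz trains to give the higher PKA peak and greater GluR1 insertion, with conductance rising over the following minutes. The 5 Hz protocol should give a lower, broader PKA response and less insertion.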